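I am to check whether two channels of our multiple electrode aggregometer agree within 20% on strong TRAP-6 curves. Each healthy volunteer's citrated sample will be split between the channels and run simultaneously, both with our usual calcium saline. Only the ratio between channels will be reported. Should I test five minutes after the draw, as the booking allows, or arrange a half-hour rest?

A comparison at one fixed setting makes me pause, since the setting may handicap one side. Leaf-softening enzymes get misranked that way when a shared buffer is far from one enzyme's preferred pH.

There is a real timing effect here, too. With calcium, the five-minute TRAP response is about 30% below the rested one, whereas plain saline already gives its full response. That would matter if I were choosing a diluent.

To distort my answer, though, it would have to affect one channel more than the other. Both receive the same blood and diluent at the same moment. The curves may well be smaller, but they remain substantial, and the shared reduction cancels in the ratio. I will test at five minutes with the usual calcium saline and report the agreement.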